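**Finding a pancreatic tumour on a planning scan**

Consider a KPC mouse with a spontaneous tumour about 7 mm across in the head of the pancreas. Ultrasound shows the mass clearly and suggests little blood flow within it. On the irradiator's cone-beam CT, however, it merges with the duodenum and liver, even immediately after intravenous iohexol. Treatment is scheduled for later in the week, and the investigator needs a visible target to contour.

CT enhancement reflects the iodine present at scanning, so even poorly perfused tissue can brighten through slow accumulation. KPC tumours accumulate the liver agent Fenestra LC in this way, which early imaging misses.

Inject the supplier's dose intravenously and scan about 24 hours later. Expect a patchy mass, locally as bright as liver, that can remain visible at six days. Distinguish it anatomically from liver and spleen, and contour its dim portions too. Because supporting observations are few, verify the location by ultrasound or dissection.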